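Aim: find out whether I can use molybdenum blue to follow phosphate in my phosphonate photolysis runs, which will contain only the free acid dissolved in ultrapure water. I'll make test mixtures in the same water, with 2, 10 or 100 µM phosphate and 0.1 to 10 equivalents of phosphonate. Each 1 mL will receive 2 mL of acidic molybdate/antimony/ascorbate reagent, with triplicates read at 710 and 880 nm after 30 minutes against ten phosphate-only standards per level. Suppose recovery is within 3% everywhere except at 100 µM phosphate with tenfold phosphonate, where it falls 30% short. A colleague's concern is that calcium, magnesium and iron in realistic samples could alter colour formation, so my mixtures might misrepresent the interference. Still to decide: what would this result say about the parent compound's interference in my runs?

Orthophosphate condenses with molybdate in acid, and ascorbate, assisted by antimony, reduces the product to the blue complex. A phosphonate can suppress or slow this by binding molybdate or antimony, so its absolute concentration relative to the reagent matters as well as its ratio to phosphate.

Calcium, magnesium or iron could change that competition only if they were present in meaningful amounts. My runs contain the free acid in ultrapure water, and photolysis cannot generate metals. Traces from the water or vessels would be far below the 1 mM phosphonate at which the shortfall appears. The test mixtures therefore match my real samples, and the colleague's concern does not apply to them.

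The result would mean that the parent itself interferes at the highest loading: with 1 mM phosphonate, 100 µM phosphate reads as about 70 µM. All the mixtures containing 100 µM phosphonate or less are recovered within 3%. A tenfold excess is harmless at 2 and 10 µM phosphate, so the ratio alone does not set the limit. That pattern fits competition for reagent at high concentration, although it does not prove the mechanism.

Molybdenum blue is therefore suitable for my runs over the compositions that passed, using phosphate-only standards in ultrapure water and the same 30-minute reading. I will take 100 µM parent in the assayed sample as the working ceiling, and dilute aliquots from stronger runs before adding reagent. The starting concentration can set the dilution, since the parent only decreases during photolysis.

For the failing mixture, a tenfold dilution gives 10 µM phosphate with 100 µM phosphonate, which is one of the combinations recovered within 3%. No correction factor or added-metal series is needed.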